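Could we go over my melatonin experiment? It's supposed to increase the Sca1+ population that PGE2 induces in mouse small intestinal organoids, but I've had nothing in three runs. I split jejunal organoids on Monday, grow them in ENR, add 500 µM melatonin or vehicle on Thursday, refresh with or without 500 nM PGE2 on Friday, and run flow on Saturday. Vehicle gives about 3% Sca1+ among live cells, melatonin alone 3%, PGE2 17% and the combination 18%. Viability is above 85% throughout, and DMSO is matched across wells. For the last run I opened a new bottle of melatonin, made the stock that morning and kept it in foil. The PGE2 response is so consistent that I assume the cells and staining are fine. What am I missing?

My best bet is that Thursday, day three, is too late. YAP, which drives the Sca1+ state, is active for roughly 72 hours after splitting and then declines. Melatonin seems to sustain that activity rather than start it, so late addition leaves it little to act on. PGE2 still works then, so your control can't reveal the problem.

Add melatonin on Tuesday, refresh it with or without PGE2 on Wednesday and run flow on Thursday. Run your old schedule alongside, each with all four groups, since background may be higher early. Look for melatonin adding more with PGE2 than without. Daily nuclear YAP staining through day four will locate your window.

Make sure the refresh contains melatonin, or you're washing it out just as PGE2 arrives. If early dosing fails, PGE2 may be saturating, so try 0, 10, 30, 100 and 500 nM with and without melatonin, plus a 48 hour arm.

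I agree that your cells, staining and stock look fine. Check Sca1 intensity in your existing files, since percentages can hide brighter cells.

If everything stays flat, run Ly6a and Clu qPCR and check medium and gut segment before concluding the effect doesn't hold in your line.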